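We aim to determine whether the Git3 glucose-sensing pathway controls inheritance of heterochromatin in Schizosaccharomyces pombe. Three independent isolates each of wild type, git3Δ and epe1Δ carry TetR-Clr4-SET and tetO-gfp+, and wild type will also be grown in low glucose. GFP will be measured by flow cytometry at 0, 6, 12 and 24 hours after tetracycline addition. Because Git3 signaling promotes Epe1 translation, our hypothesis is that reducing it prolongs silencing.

The untreated baseline will decide which inheritance comparisons we make. Unlike epe1Δ, git3Δ and low glucose can weaken this reporter's silencing before release, despite increasing spreading at a native boundary. The cause is unknown, the evidence is limited, and the safeguards below are reasoned rather than validated, so we will measure the defect in our isolates.

1. Before any sorting, we will run cytometry without tetracycline. We will fix the off gate at the 99th percentile of GFP-negative cells and compare whole distributions with silenced wild-type and unsilenced controls.
2. Where baselines match, retention will be the final off fraction divided by the initial off fraction. We will compare it by doublings and hours, since slow division exaggerates persistence.
3. Where a baseline is shifted, we will report an initial silencing defect and leave inheritance unresolved. The ratio cannot correct for different starting chromatin and is unstable with few off cells. Late off cells will not be sequenced as a memory population.
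4. If a distinct off population exists, we may sort it before release, check H3K9 methylation by ChIP, and follow it with and without tetracycline. Conclusions will be restricted to that subset.
5. We will test Epe1 function separately with ade6+ just outside the mating-type boundary, using colony color and RT-qPCR. We expect git3Δ to increase silencing, though less than epe1Δ. Six hours in 0.1% glucose with 3% glycerol should roughly halve wild-type expression and barely affect git3Δ.
6. If the boundary effect runs through Epe1, epe1Δ git3Δ should resemble epe1Δ, and activating Pka1 with cgs1Δ should raise Epe1 and reduce spreading in git3Δ. We will measure Epe1 protein, because its mRNA does not fall correspondingly.

We will not treat boundary spreading as proof of inheritance, or a baseline defect as proof that memory is absent.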